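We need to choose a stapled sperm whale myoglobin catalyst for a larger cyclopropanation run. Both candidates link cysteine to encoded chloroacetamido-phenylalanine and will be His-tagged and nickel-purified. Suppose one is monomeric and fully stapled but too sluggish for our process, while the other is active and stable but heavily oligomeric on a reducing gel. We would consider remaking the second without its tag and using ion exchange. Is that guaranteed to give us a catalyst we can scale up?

No, but it is the right next experiment. Tagged nickel purification can leave stapled myoglobin in dimers and oligomers, so choosing from those eluates could eliminate your best catalyst. Why it does so is unresolved, and the evidence is sparse. The untagged route yields mostly monomer, although around a quarter can remain dimeric in some constructs.

Make a small batch first. Bind it to SP Sepharose in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and raise the salt linearly to 500 mM over an hour at 1 mL/min. Concentrate it with a 10 kDa filter, leave it overnight near pH 8.5, and transfer it to 50 mM potassium phosphate, pH 7.0.

Confirm the 36 Da loss and repeat the gel, since a clean spectrum can hide dimer. If oligomers remain, isolate the monomer by gel filtration, or change the site or electrophile if too little is recovered.

Drop the sluggish candidate, because it fails despite complete stapling. Scale up the other only if its repurified monomer meets your activity and stability requirements.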